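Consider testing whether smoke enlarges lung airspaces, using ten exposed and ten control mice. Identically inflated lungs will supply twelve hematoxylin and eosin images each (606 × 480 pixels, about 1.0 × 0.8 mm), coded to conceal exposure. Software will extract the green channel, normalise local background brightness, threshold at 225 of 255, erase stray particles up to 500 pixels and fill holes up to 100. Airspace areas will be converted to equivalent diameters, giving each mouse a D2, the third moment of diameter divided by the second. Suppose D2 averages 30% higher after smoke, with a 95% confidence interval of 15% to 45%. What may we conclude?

Because D2 emphasises large airspaces, the error that matters most is losing a thin wall and merging its neighbours. Your pixels are about 1.65 µm wide, so septa should span roughly two or more. Eosin absorbs green well, and a threshold of 225 after background correction counts even faint staining as tissue. Merging two equal spaces raises their equivalent diameter by 41%, so a spurious 30% increase would need substantial merging preferentially in smoked lungs. Nothing in this shared, coded procedure suggests that.

The clean-up could also remove real structures. Its limits correspond to circles roughly 42 µm across for particles and 19 µm for holes. However, erasing isolated specks, including smoke-associated macrophages, leaves the connected walls intact, while such small holes contribute very little to either moment. Neither step is likely to produce a shift approaching 30%.

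You can conclude that smoke exposure enlarged the airspaces as measured by D2, by about 30%, with 15% to 45% compatible with your data. That is consistent with emphysematous change, although D2 alone does not separate uniform enlargement from growth of a subset of spaces, or prove wall destruction.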